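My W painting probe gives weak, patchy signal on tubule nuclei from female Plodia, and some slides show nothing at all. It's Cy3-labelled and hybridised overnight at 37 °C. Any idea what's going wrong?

My first suspect is poor probe access. Tubule nuclei are large and surrounded by dense cytoplasm, so differences in thickness can give patchy signal or blank slides. Tease a small piece of freshly fixed tubule apart in 60% acetic acid and spread it at about 45 °C. If cytoplasm remains, try pepsin at 50 to 100 µg/ml in 10 mM HCl at 37 °C for 2, 5 and 10 minutes, keeping the longest treatment that preserves the nuclei.

Next comes incomplete denaturation. Use 70% deionised formamide in 2x SSC at 68 to 70 °C for about 3.5 minutes, then go straight into cold 70% ethanol and dehydrate. Check the actual temperature, since slides cool the solution. Denature the probe separately at 90 °C for five minutes and chill it on ice.

The probe itself may be too dilute, too long or poorly labelled. Aim for fragments of roughly 200 to 500 bp and about 300 ng per slide in 10 µl of 50% formamide, 10% dextran sulphate and 2x SSC. Your temperature is fine, but W paints often benefit from three days of hybridisation. Seal with rubber cement and use a dark, humid box, because drying and bubbles both leave blank patches. Harsh washing can also strip signal, so if you use 0.1x SSC at around 62 °C, try one slide at 55 °C.

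To separate these, first look at your existing slides in DAPI. A distinct W body without Cy3 points to the FISH, whereas missing or ragged nuclei point to the preparation. Then run an ovarian pachytene spread beside the tubules with the same probe mix, plus a male for background. A bright W on the spread alone means access is the problem. If both female slides fail, try a proven probe, such as the insect telomeric repeat, and relabel your paint if that works.

If you only need to sex the animals, DAPI or orcein alone should be enough in Plodia.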